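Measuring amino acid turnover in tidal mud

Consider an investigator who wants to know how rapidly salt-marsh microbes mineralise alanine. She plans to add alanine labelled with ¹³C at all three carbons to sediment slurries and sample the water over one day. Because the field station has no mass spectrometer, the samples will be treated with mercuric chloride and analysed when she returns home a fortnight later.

These vials will travel with labelled food still inside them, and any of it respired on the way will be attributed to the incubation. A nominally large mercury dose is no guarantee: subsamples of seagrass sediment slurries given labelled sucrose sometimes bear signs that metabolism has carried on. The frequency and extent are unknown, and a different mud or substrate cannot be taken as safe. The investigator should therefore measure substrate consumption independently.

At time zero and every later point, she withdraws 5 ml. She freezes 2 ml immediately at −20 °C for alanine analysis by gas chromatography–mass spectrometry. The remaining 3 ml is sealed in a nitrogen-filled, gas-tight vial with 50 µl of saturated mercuric chloride, and she makes certain that each vial is dosed and mixed.

She then calculates two quantities in the same molar units:

Label recovered = total inorganic carbon × (measured ¹³C atom fraction − natural fraction).

Label lost = 3 × (initial labelled alanine − remaining labelled alanine).

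Any vial in which recovery exceeds loss by more than measurement error is excluded and reported. Passing does not establish good preservation, since cells divert some carbon into biomass and other products. The procedure comes from practical use and has yet to be evaluated against poisoning by itself.

Storage also needs a direct test. She poisons replicate vials of live slurry water before adding label, then measures half immediately and half after the longest holding time. Two labelled controls are stored with them: poisoned sterile water and unpoisoned slurry water. This is easiest at her home laboratory before the trip.

If any stored poisoned sample holds clearly more ¹³CO₂ than the fresh and sterile ones, preservation is failing, although the test does not say why. She should verify dosing and mixing, reduce the holding time and test again. If no vials gain, she repeats with active slurry. If only unpoisoned vials gain, sporadic failures are still possible, so she retains her dose and continues freezing an aliquot at every time point.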